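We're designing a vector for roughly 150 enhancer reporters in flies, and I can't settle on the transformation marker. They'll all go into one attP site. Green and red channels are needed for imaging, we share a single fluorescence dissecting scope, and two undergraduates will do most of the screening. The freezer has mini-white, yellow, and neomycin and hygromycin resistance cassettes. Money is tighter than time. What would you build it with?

I'd build it with mini-white. It costs nothing to score, leaves both imaging channels free, and keeps your undergraduates off the fluorescence scope. With one landing site, every transformant should have a similar eye colour.

- Use a white mutant landing stock whose attP site isn't already marked with white. Both attP40 and attP2 are available this way.
- Put mini-white downstream of the reporter, ideally behind an insulator, to limit crosstalk with your enhancers.
- Pilot a known enhancer and an empty vector before cloning the rest. Show the students these flies, and have them age doubtful ones a few days so the colour darkens.

Neomycin resistance with G418 is worthwhile if sorting becomes the bottleneck, but adds drug costs and titration. Prefer it to hygromycin resistance, which can need repeated heat shocks to protect carriers when driven by Hsp70. I'd skip yellow, which already marks many landing sites.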